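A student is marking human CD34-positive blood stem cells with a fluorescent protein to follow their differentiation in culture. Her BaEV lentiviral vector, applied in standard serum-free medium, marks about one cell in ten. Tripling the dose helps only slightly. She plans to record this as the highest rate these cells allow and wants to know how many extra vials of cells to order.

**1. What would that quick conclusion get wrong?**

It treats a limit of the conditions as a limit of the cells. Standard medium has a viscosity near 0.8 centipoise, and extra vector compensates poorly for such thin medium. In NK cells, thickening improves BaEV delivery around five- to eightfold without measurable harm. Commercial enhancers do less and give no further lift.

**2. What should she do before ordering?**

She should measure dilutions of 3% methylcellulose, roughly 56 kDa, in a viscometer at 37°C and find the concentration giving 3 centipoise. The stock volume needed is total well volume × that percentage / 3, with cells and vector included in the total. She should expose the cells for 24 hours without enhancers, then wash. Going much thicker is likely to reduce the gain.

**3. How will she know whether it suits stem cells?**

Evidence for them is preliminary, so she should split each donor's cells between plain medium and several viscosities around the target. After about nine days, she should count viable fluorescent cells and check differentiation. If nothing improves, she should verify viscosity and BaEV receptor expression, which the effect seems to need.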